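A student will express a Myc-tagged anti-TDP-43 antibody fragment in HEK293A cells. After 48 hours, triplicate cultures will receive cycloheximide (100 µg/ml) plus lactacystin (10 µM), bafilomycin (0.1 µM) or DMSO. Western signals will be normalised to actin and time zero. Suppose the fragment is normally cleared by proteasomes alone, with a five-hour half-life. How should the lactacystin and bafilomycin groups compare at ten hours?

All three groups receive cycloheximide, but its toxicity need not cancel, because adding a second inhibitor could cost you more cells. Actin normalisation largely corrects for lost cells, though. To mimic or erase a severalfold difference, you would need heavy, selective loss of either transfected or untransfected cells. HEK293A cells generally tolerate these doses for ten hours, and actin is stable over that period, so I would expect little distortion.

The inhibitors also differ in how they interact with the chase. Cycloheximide dampens autophagy, which could hide a bafilomycin effect, but your fragment has no lysosomal clearance to hide. Lactacystin needs time to form its active lactone and is unstable in medium, so some early degradation may escape it. However, it modifies proteasomes covalently and the cells cannot synthesise replacements, so inhibition should largely persist.

At ten hours, or two half-lives, the bafilomycin group should be down to about 25% of its starting signal, much like DMSO. The lactacystin group should retain most of its fragment, as a rough estimate 70–90%, or about three times as much as the bafilomycin group.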